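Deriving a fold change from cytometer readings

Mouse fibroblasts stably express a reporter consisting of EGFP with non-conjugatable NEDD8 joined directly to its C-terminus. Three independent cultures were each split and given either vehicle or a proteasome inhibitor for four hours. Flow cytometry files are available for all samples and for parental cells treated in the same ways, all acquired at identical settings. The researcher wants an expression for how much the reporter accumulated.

The usual approach takes a ratio of background-corrected fluorescence, and its weakness is that it fails if the accumulating protein is dark. That happens in mammalian cells when non-cleavable NEDD8 directly precedes GFP's N-terminus, an arrangement that needs a spacer and a check of fluorescence against blotted protein. Here NEDD8 is at the C-terminus, where that loss has not been seen. The ordinary calculation applies, and the construct can stay as it is.

Each cell contributes its own autofluorescence and the light from its reporter molecules. Averaging over cells gives F = A + bN, where F is mean fluorescence, A is mean autofluorescence, N is the mean amount of reporter and b is its brightness per molecule.

Rearranging gives N = (F − A)/b. With the same fluorescent protein and the same detector settings, b is approximately equal in both conditions and cancels. Using t for treatment and v for vehicle, the fold accumulation is therefore R = Nt/Nv = (Ft − At)/(Fv − Av).

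Apply this result as follows.

1. Gate intact single cells consistently across the files, and confirm that the signals are on scale. Avoid gating on green intensity, since treatment would change which cells pass.

2. Export arithmetic means on a linear scale, because the additive model above holds for those means.

3. Subtract the matching parental value from each reporter value. This also removes any effect of the drug on autofluorescence.

4. Check that the vehicle signal is clearly above background, since a denominator near zero makes the ratio unstable.

5. Calculate R within each independent culture. Report all three values and their geometric mean, calculating any confidence interval from the log ratios.

An R of two then means that treated cells hold about twice as much reporter as their vehicle controls.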